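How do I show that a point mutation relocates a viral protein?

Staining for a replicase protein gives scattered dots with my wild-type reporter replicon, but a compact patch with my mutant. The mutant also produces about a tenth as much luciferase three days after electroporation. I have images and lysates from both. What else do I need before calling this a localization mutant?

Image it beside two functionally unrelated replicon mutants that replicate equally badly, since low replication itself might change the staining. Match viral protein levels and luciferase (imaging-time value divided by four-hour value, relative to wild type). Then compare punctum distances to the nucleus. Normal-looking controls argue for a specific effect, while similar patches leave it unproven. Plasmids remove replication but can give different patterns, so verify either plasmid outcome in replicating cells. The evidence comes from hepatitis C NS5A and is mixed between labs, so check that both controls agree in your system.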